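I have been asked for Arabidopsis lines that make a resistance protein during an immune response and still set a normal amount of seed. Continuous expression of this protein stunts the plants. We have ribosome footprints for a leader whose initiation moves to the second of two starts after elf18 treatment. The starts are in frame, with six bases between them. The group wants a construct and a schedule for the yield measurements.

Seed yield will depend on how little protein these plants make at rest, so the junction comes before the schedule. I could just put the first start out of frame, but that only diverts ribosomes that initiate there. Those scanning past would make resistance protein all season.

I need two further changes together, since either alone can leak. I will give the first start an adenine-rich context with a purine at −3, and add 15 spacer nucleotides after it. With six native bases and one frameshifting base, the gap becomes 22. Strengthening a start that I want bypassed feels risky, but elicited bypass can tolerate that, as well as replacement of the native coding region.

I will keep the full leader, begin the payload at the second start, and check for accidental starts and decoy-frame stops ahead of it.

This design is known from only one leader. Before weighing seed, I will blot mock and elicited stable lines and inspect them for lesions. Agroinfiltration could mislead me about background, possibly by triggering immunity itself.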